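Milling a drug with cyclodextrin is meant to pack it into a soluble carrier. With a fragile drug, much can be lost, probably through heat and shear, while thermal, diffraction and infrared tests all look encouraging. None of them establishes how much intact drug remains, so doses come up short.

I also read about networks that estimate dye proportions after training on summed pure-dye signals. They can pass synthetic tests and misjudge real mixtures, probably because they lean on spectral details that real mixing doesn't preserve. What links the two is that every reassuring test takes the same thing for granted.

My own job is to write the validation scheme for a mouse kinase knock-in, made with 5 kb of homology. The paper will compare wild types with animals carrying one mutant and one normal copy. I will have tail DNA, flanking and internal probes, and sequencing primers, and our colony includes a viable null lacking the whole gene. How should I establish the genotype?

My instinct is three blots and a trace from a heterozygote. But these resemble the three powder tests, reporting appearance without amount, and like the synthetic mixtures, they assume what needs testing. Here the assumption is that the normal signal comes only from the untargeted chromosome. A tandem duplication reaching beyond the restriction sites would put a normal copy on the targeted one as well, without changing any band size. I would undercount normal copies and perhaps overstate mutant expression.

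So correct fragments and a mixed peak won't count as proof of replacement. I'll cross carriers to the null and repeat the blots and sequencing on knock-in/null pups, where the other chromosome contributes no signal from the gene. Clean replacement should leave no normal band or base. If either persists, I'll sequence the genome, preferably from a homozygote, looking for doubled depth and about 50% mutant reads. Only after the normal sequence disappears will I claim one copy of each.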